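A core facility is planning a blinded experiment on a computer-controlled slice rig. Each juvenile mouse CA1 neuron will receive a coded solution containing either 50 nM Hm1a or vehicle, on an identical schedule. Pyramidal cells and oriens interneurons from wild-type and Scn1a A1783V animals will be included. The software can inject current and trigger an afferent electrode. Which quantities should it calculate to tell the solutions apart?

1. A 1 s step yields a rate summarizing sustained firing. Hm1a changes this little here, so subtracting rates can leave almost no signal.

2. A synaptic shock yields a spike or a failure. Success probability P follows an S-shaped curve against intensity, and Hm1a moves it toward weaker stimuli in oriens interneurons and wild-type pyramidal cells.

3. For a small shift s, ΔP ≈ slope × s. The slope is greatest around P = 0.5, so the software should seek four to six spikes from ten Schaffer collateral shocks at 1 Hz, without blockers.

4. Recalibration would cancel the shift. Intensity must therefore remain constant, giving ΔP = (spikes after − spikes before)/10. Log the fiber volley and field EPSP alongside it.

5. A1783V pyramidal cells show no detectable ΔP, yet threshold falls in all four groups. Hence add ΔV, the change in voltage at 10 mV/ms during 10 ms rheobase pulses.

6. Ten independent trials carry a standard error of √(0.25/10), about 0.16, which is too coarse for judging individuals.

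The facility should compare mean ΔP and mean ΔV between codes within each cell type and genotype.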